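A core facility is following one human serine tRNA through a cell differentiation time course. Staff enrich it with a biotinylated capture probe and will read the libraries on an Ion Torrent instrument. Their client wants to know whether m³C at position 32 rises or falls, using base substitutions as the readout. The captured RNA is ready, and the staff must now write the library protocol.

**1. Which reverse transcriptase should they start with, and why?**

They should start with ProtoScript II. The substitution arises during cDNA synthesis, so neither capture nor the sequencer changes the choice. One might expect an M-MuLV derivative to stall and prefer error-prone HIV-1 RT or the m¹A-adapted RT-1306. Those traits do not establish behavior at m³C, where ProtoScript II combines good bypass with frequent misincorporation. Its advantage rests on limited evidence, and other sequence contexts or better buffers for the HIV enzymes could alter the order.

**2. How should they build the libraries?**

They add a synthetic m³C oligo and then ligate the 3′ adapter. If there is enough RNA, about two-thirds receives AlkB D135S for two hours at 25 °C, and the remainder becomes untreated replicates. Each portion is copied with ProtoScript II in the manufacturer's buffer, with 1 mM dNTPs and 10 mM DTT, for one hour at 42 °C. A further 16 hours at 35 °C follows, although they would need to omit it from an aliquot to learn whether it helps. Ligating the second adapter to the cDNA preserves truncated copies for amplification with platform-compatible primers.

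**3. How should they interpret the reads?**

They first sort oligo reads into stops before the site, stops just after it, and read-through products. Mutated read-through reads divided by the total of all three classes measures how well the reaction worked. Some oligo signal may survive AlkB because deprotection can create m³U.

For every tRNA cytidine, the mutation rate is non-C calls over coverage, with T expected to dominate. AlkB sensitivity is 1 − (treated rate/untreated rate). Starting minimums are 20 reads, 20% mutation and 50% sensitivity, adjusted for background at unmodified cytidines and replicate agreement. Plotting the position 32 rate against time then shows relative change. Stating the percentage methylated requires calibration, and any unexpected site needs independent confirmation.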